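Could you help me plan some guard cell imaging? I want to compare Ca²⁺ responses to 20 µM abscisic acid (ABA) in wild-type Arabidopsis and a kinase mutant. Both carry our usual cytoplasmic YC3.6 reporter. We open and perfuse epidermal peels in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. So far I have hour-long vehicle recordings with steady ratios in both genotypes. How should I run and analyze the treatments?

Keep your usual buffer throughout. Its calcium becomes a concern when imaging guard cell nuclei with a sensor such as NLS-R-GECO1, where 20 µM CaCl₂ can drive fluctuations and should be omitted from the baseline. You are using cytoplasmic YC3.6, for which full buffer is an established choice, and your steady vehicle traces show that there is no such background to remove.

1. Give the peels three hours of light in your buffer to open the stomata. Stagger their preparation so that each receives the same incubation.
2. Mount a peel and start perfusion. Excite the cyan donor and collect cyan and yellow emission every ten seconds for a five-minute baseline, using the settings from your vehicle runs.
3. Change to the same buffer containing 20 µM ABA and image for another 45 minutes. Alternate genotypes through the day and include matched vehicle peels.
4. End with 100 mM CaCl₂ for five minutes. A ratio increase confirms that the reporter works in cells that showed nothing during treatment.
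5. Subtract background from each channel and divide yellow by cyan to obtain R. Average the 30 baseline ratios to get R₀, then calculate y = (R − R₀)/R₀.
6. Choose a peak threshold above the noise in your vehicle traces and apply it to both genotypes. A cutoff borrowed from an intensity sensor may not suit these ratios.
7. Report peak counts and the area during ABA treatment, adding (y₁ + y₂)(t₂ − t₁)/2 across successive frames. Compare genotypes using independent plants as replicates.

If you later move to another reporter or to the nucleus, compare buffers with and without calcium then, because it is unclear whether the sensor or the compartment explains the difference. For this experiment, you can start the ABA treatments now.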